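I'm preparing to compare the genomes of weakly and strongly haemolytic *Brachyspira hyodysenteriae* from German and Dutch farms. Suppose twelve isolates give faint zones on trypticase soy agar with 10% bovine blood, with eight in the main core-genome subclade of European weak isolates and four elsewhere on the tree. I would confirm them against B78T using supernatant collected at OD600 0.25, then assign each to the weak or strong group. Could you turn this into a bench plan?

The most important change is to harvest at a second, higher density. An isolate can be weak on your agar and significantly below B78T at OD600 0.25, then match it at 0.55. Your present design would pool such an isolate with those that remain weak.

1. Grow replicate cultures of the twelve isolates, B78T and a known weak comparator. Collect supernatant from all of them at OD600 0.25 ± 0.05 and 0.55 ± 0.05, so that every sample has references of the same density.
2. If capacity is short, start with the four outside the subclade and one member of it. Catching up can occur outside that group, and a member can stay weak throughout. Lineage is not a proven predictor, however, so follow with the other seven.
3. Assay the supernatants on sheep erythrocytes, with fresh broth as the negative control and 2% Triton-X as the complete lysis control. Read at 450 nm.
4. Compare each isolate with B78T separately at each density. Averaging the harvests would blur the change you are looking for.
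5. For any isolate that catches up, assay twofold dilutions of its denser supernatant beside those of B78T. Its output may respond differently to density or growth phase, but a saturated assay could also make an intermediate producer look strong. If the match disappears at dilutions giving partial lysis, you have not shown equal activity.
6. Keep the results from both densities. A later match does not make the earlier weak reading wrong, and it should not be taken as a prediction of disease in pigs.

For the genome comparison, a workable rule is to put isolates in the weak group if they stay below B78T or lose their match on dilution. Put those whose match holds in the strong group, flagged as weak/strong.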